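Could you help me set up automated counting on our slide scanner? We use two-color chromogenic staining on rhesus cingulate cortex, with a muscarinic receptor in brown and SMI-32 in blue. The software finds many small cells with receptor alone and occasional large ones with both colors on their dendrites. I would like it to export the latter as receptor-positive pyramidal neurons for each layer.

Export them as "type undetermined" for now. Whatever the detection system, SMI-32 can mark large multipolar neurons that are probably interneurons, and your rule would count them as pyramidal.

Revisit each hit at high magnification, focusing through the section. Distinguish pyramidal somata with one dominant dendrite aimed at the pia from cells with several similar radiating dendrites. On neighboring sections, repeat the identical receptor stain with neurogranin as its partner. Rename the class only where pyramidal shape and neurogranin overlap agree. Multipolar shape without overlap points to interneurons.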